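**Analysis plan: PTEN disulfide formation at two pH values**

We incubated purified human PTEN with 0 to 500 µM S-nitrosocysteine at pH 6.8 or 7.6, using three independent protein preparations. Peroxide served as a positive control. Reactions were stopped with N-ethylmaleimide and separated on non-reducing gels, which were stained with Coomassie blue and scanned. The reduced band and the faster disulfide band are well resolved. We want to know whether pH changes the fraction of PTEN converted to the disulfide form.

A quick band ratio could understate oxidation if these samples had been read with an antibody. S-nitrosocysteine can convert PTEN into a form that at least one monoclonal detects poorly, probably because its epitope is masked. That protein drops out of both the numerator and the denominator. On such a blot, one measures loss of the reduced band and checks that DTT restores it while ascorbate does not.

Our bands were detected with Coomassie blue. The dye needs no epitope and stains both forms essentially equally, so we will use the ordinary within-lane ratio.

1. We will confirm that the scans are unsaturated and that the loads fall within the stain's linear range.
2. We will draw equally sized boxes around the two bands in each lane and subtract local background, following the same rule on every gel.
3. We will calculate percent disulfide form as 100 × oxidized/(oxidized + reduced). Because both values come from one lane, small loading differences cancel.
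4. We will use the peroxide lane to confirm the position of the faster band and the untreated lanes to establish basal oxidation at each pH.
5. We will plot the percentage against S-nitrosocysteine concentration, showing every preparation alongside the mean for each pH.
6. We will calculate the difference between the two pH conditions within each preparation, then report the mean difference and its confidence interval at each dose. Repeat gels of one reaction will be averaged first, since they are not independent replicates.

We will describe the outcome as the fraction of PTEN in the faster-migrating disulfide form, because modifications that leave mobility unchanged are counted with the upper band. That fraction is what our question concerns, and the existing scans are sufficient to measure it.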